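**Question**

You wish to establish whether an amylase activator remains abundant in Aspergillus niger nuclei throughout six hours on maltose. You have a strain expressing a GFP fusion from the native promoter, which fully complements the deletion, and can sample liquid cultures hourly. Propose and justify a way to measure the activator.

**Model answer**

The obvious concern, that tagging disables the protein, is answered by the complementation.

More troubling is that the detectable part could separate from the rest during those hours. A long-lived label then signals its source where the source is missing. In plant roots, fluorescent reporter that leaks into adjoining cells makes them seem to express a gene that they don't.

Here, GFP left over from degraded activator would inflate the estimate, turning a brief pulse into an apparent plateau. In Trichoderma reesei, nuclei can stay bright as an activator declines, and the freed GFP seems to remain inside, leaving the cytoplasm dark. For Aspergillus this is a suspicion requiring a test.

Since steady nuclear fluorescence cannot alone prove continued presence, pair each image with immediately frozen biomass. Extract cold with protease inhibitors and run equal loads on an anti-GFP Western, resolving full-length fusion from free GFP at 27 kDa. If the fusion stays largely intact, fluorescence is a reasonable proxy. Otherwise quantify the full-length band, using nuclear fractions because the question concerns nuclear amounts.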